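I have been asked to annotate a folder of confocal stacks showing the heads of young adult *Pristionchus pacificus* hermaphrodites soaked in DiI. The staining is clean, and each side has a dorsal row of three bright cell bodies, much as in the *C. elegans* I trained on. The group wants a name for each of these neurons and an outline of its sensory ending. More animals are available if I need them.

I should find ADL by its axon and name the other cells from there. It alone skips the amphid commissure, entering the nerve ring laterally and branching dorsally and ventrally. I expect it at the back of the row, making the likely order ADF, ASK, ADL from the front.

My habitual ASK, ADL, ASI would get all three wrong. In this species the putative ADF takes up DiI and ASI does not, so different cells produce the familiar picture.

I will stain fresh adults with DiO too, which should fill only the posterior cell of the row and the more ventral ASJ. If reporters are available, *Ppa-odr-7* should mark the anterior cell and *Ppa-odr-3* the middle one, although each also labels another neuron.

The outlines come last. For the anterior cell, I will look for a bulbous base roughly 14 µm behind the nose, calibrating on a few stacks first. Its two cilia may bundle and appear single. I will write "putative ADF", since that name rests largely on the ending's shape.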